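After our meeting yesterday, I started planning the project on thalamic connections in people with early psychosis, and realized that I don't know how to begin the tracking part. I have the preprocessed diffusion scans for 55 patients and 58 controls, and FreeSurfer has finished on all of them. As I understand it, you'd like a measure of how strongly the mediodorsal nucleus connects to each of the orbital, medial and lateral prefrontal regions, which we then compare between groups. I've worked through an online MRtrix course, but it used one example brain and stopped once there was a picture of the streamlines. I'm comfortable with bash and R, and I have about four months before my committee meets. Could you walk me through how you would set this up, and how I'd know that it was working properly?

I'd use whole-brain tractography with SIFT2 weights, piloted on five people per group.

- In month one, segment the thalamic nuclei in FreeSurfer, merge MDm and MDl, define your three targets, and register these to diffusion space, inspecting every overlay.
- Estimate FODs with group-average responses, run mtnormalise, then generate 10 million streamlines with ACT.
- Run tcksift2 and tck2connectome, multiplying summed weights by each subject's mu.
- Process everyone in month two, then model group in R, adjusting for age, sex, motion and intracranial volume, and correcting for six comparisons.

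It's working if streamlines follow the anterior internal capsule, orbital connections sit medial to lateral prefrontal ones within the nucleus, and reruns agree within roughly 10%. If connections are sparse, seed the nucleus directly and compare proportions. Freeze settings before comparing groups.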